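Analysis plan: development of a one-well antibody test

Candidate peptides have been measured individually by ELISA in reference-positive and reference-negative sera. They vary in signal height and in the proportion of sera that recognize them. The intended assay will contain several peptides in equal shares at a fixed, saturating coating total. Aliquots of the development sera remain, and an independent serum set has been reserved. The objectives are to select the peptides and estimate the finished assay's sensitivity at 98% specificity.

Sensitivity will be measured directly for each mixture. Tallying individual-well positives would probably overestimate it, because mixing typically lowers signal despite antigen excess, plausibly by limiting bivalent binding. Findings for small mixtures are inconsistent between laboratories, so none will be exempt from testing.

1. The starting mixture will contain only strong, widely recognized peptides, preferably from several proteins, since moderate peptides suffer much greater sensitivity losses. Near-cutoff coverage will be discounted.
2. Mixtures and their members will be assayed with identical sera and detection reagents, retaining weak and single-peptide reactors.
3. After subtraction of serum-specific no-peptide background, each mixture's cutoff will be the 98th percentile of its negatives.
4. Retention will equal mixed signal divided by maximum individual signal, with weak reactors summarized separately. Sera with maxima below cutoff divided by median retention will be flagged.
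5. A moderate peptide will enter only if positives gained outnumber positives lost at 98% specificity.
6. The reserved sera will be used to compare the final mixture, separate wells and the best single peptide. An unacceptable loss will mean keeping separate wells or seeking stronger epitopes.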